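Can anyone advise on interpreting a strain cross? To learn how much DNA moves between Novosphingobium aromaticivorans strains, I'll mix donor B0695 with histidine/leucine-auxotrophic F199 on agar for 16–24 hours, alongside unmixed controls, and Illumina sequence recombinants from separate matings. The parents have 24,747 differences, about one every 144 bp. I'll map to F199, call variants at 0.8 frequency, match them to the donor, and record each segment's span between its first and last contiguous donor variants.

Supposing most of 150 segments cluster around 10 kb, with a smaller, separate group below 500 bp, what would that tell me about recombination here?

Let's follow a segment from the plate to our histogram and ask what could make it look short. Library preparation shears DNA into pieces of a few hundred bases, but we join variants by their reference positions, so shearing does not set tract length. Mating on agar allows repeated transfers over many hours, so several segments in one clone need not represent one event.

Next comes our ruler. Measuring between the outermost donor variants misses some DNA at each end, roughly 300 bp in total at this average spacing. That hardly affects 10 kb, although it matters for the short group. For a 10 kb tract to appear below 500 bp, though, we would need almost all of it to lack markers where we expect about 70. Variants are unevenly spread, so this could happen occasionally, but a whole separate group would require many tracts to fall in nearly identical regions. We can check directly by measuring out to the nearest flanking recipient alleles, which gives each segment an upper bound.

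Finally, the 0.8 filter could drop a real variant and split a long tract. In a purified clone with good coverage, donor alleles should be near 100%, so this should be uncommon outside repeats. Splitting would also tend to give a spread of sizes. We can inspect whether the breaks contain confident recipient calls or merely missing data.

We should therefore take the two size classes as most likely real: recombination usually replaces around 10 kb in the recovered clones, and less often leaves short patches. The spans are minimum estimates, and the shortest events will be undercounted because some cover no marker. Two classes do not prove two mechanisms, since short patches beside long tracts could come from repair within one event. The DNA that entered the cell may also have been much longer than what was retained.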